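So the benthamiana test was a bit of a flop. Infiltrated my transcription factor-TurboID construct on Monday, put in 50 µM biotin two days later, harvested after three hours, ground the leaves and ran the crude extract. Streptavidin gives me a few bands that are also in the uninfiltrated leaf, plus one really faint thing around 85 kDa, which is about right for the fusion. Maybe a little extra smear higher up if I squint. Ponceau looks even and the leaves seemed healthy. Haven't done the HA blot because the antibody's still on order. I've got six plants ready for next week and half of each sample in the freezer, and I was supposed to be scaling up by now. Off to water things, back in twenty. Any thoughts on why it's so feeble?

My best bet is low expression, made worse by looking at a scarce nuclear protein in crude extract. The shared bands are endogenous biotinylated proteins, and the faint 85 kDa band could well be your fusion labeling itself, so this may have worked better than it looks. Poor extraction comes next, since transcription factors often stay with the chromatin, followed by poor biotin delivery.

The frozen halves can help separate these. Boil a little powder directly in SDS sample buffer and run it beside your original extraction. A stronger signal means you were leaving protein behind. Extract the rest in RIPA with sonication, remove free biotin on a desalting column, and do a small streptavidin pulldown alongside the uninfiltrated sample. Don't skip desalting, because leftover biotin competes for the beads. Elute by boiling in sample buffer with 2 mM biotin. An enriched 85 kDa band with a construct-specific smear would mean you're in business. The smear matters more, since an occasional bait accepts biotin poorly and stays faint while labeling its neighbors well. Save some input for HA, which will show whether the fusion is scarce or cleaved.

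I'd use the six plants for one more pilot. Infiltrate young, expanded leaves at an OD600 of about 0.5, including p19 if you haven't already, and compare two and three days of expression. At each time, infiltrate 50 or 200 µM biotin directly into the leaf and label for three hours. Include nuclear YFP-TurboID or any proven TurboID construct you can borrow, ideally on the opposite half of each leaf, since leaves vary a lot.

If that control is also weak, make fresh biotin and check your detection, blocking with BSA because milk contains biotin. If only your fusion gives weak labeling across the lane, move TurboID to the other end, or try 50 µM MG132 during labeling in case it turns over quickly.

Scale up once the pulldown shows clear labeling beyond the bait itself, and sow more plants now so they're ready when you are.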